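Dear Mira,

As yeast chromosomes start to separate in meiosis, the protein Cdc14 leaves the nucleolus, making a handy signal. Remove the checkpoint protein Mad2, though, and it often leaves beforehand. Nobody knows why, but cells get assigned to the wrong stage. An indicator proven in one state needn't hold in another.

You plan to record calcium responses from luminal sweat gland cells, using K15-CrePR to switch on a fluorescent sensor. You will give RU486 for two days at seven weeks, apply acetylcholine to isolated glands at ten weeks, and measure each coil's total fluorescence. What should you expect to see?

You too would let one indicator assign identity, and a change of state can admit cells you never meant to include. Your K15 is their Cdc14, and maturity is your mutation, though the likeness is only one of logic. Expect a possible blend of luminal and myoepithelial responses, all attributed to luminal cells.

K15 apparently becomes less selective with age, and a short adult pulse can still mark both layers. Induce on postnatal days 5–9, when labelling can be luminal-only, and record at ten weeks as planned. Labs disagree about this, so compare both schedules first. Stain for K8 and smooth muscle actin, and go ahead only if sensor-positive myoepithelial cells are nearly absent.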